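How much of a result belongs to the settings? I've been reading about grid cells, navigation neurons whose joint activity forms a doughnut shape. Keep only the busiest moments, and recordings show it better than simple simulations do. Sample randomly, and the order can flip. Busy moments probably mark dependable rhythms in one and noise in the other. So a uniform rule can take sides.

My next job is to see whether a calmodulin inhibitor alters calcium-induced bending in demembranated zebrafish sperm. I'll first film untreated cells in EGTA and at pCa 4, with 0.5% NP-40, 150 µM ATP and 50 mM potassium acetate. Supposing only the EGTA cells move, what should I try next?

I too am imposing one choice on unlike samples, and whichever it suits less will look incapable. My sampling rule is the ATP concentration. Blaming calcium alone, I might abandon a workable assay.

The analogy can't tell me which way to adjust. In zebrafish, though nobody knows why, more ATP buys speed at the cost of moving cells, and at pCa 4, 150–200 µM can leave none. So I'll lower ATP before touching calcium. I'll run 50, 100, 150 and 200 µM in both solutions, adding 50 µM ADP to narrow the frequency spread. Whichever keeps most cells beating steadily in calcium goes into every tube.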